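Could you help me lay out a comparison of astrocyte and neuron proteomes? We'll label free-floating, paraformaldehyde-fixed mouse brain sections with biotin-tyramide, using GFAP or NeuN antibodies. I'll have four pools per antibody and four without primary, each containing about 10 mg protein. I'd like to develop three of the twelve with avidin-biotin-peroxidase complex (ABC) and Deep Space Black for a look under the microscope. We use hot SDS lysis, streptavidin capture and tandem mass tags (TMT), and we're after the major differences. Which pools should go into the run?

Put all twelve in. Your stained pools should give protein profiles similar to the unstained ones, so reserving them for microscopy would give up a quarter of your samples.

1. Spread the staining evenly by developing one GFAP pool, one NeuN pool and one no-primary pool. Taking all three from one group would entangle staining with your biological comparison.

2. Inspect those sections in buffer and return them to their own tubes.

3. Sonicate all pools in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, then hold them at 99 °C for an hour.

4. Clarify, bring to 10 mg/mL, reduce, alkylate and dilute to 2% SDS. Capture about 9 mg on 340 µL streptavidin-sepharose for two hours at room temperature.

5. Wash, digest with trypsin and randomize the twelve digests across twelve channels.

Support for reusing stained tissue is still limited, so confirm that each stained pool resembles its three unstained partners about as closely as they resemble one another. With that confirmed, compare astrocytes and neurons using four replicates each.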